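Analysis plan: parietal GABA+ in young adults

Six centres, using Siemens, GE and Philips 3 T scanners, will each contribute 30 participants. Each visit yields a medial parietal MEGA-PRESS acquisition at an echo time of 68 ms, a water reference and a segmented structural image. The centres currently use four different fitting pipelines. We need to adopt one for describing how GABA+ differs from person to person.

Residual size will not determine our selection. Macromolecules contribute around half the 3.0 ppm signal, and a pipeline lacking them can widen GABA until it also takes in an unrelated feature at 3.2 ppm. The fit then looks excellent while representing individuals less faithfully.

1. We will run every pipeline on all spectra and superimpose the mean data, individual components, baseline and residual. Vendors will be plotted separately, because the 3.2 ppm feature tends to be strongest on Siemens systems.
2. We will flag components extending over 3.2 ppm as probable overestimation, and baselines rising under 3.0 ppm as probable underestimation. An unflagged fit will take precedence even if it leaves obvious peaks. This is our principal criterion.
3. Where possible, we will refit with a stiff baseline and a macromolecule Gaussian at 3.0 ppm, scaled to two protons, with a full width at half maximum of 14 Hz. GABA+ will be its sum with GABA. We expect modest gains and will repeat the inspection, because the Gaussian can itself absorb the artefact.
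4. We will compute water-referenced estimates without tissue correction, which would alter the relationship being tested. Within each pipeline, each site's values will be multiplied by the global median divided by that site's median.
5. Since grey matter contains more GABA than white, we will calculate each pipeline's Spearman correlation with grey matter fraction, excluding bivariate outliers.
6. We will resample participants with replacement, recompute all correlations on each resample, and form intervals for their differences. A clearly weaker pipeline will be set aside. A correlation from 60 people is uncertain by about ±0.25, so if exclusions are heavy or tissue fractions are similar, step 2 will decide.

The tissue benchmark measures accuracy indirectly, and broadening is an interpretation of fit shapes. Support comes mainly from default settings in one region of healthy young brains, so we will repeat these checks after any tuning.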